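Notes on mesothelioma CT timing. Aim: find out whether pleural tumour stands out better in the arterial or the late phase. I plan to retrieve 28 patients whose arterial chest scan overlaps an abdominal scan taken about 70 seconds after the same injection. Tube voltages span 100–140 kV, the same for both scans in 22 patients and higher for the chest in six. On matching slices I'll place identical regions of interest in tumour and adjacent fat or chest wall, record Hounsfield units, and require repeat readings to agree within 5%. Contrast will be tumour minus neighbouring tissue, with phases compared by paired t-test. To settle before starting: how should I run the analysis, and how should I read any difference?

Run the primary paired t-test on the 22 patients with matched voltages, and report the other six separately. Pooling all 28 would tilt the result towards the late phase.

The reason is that voltage changes Hounsfield units independently of timing. Iodine gives roughly 15–20% less signal at 140 kV than at 120 kV, and about a third less than at 100 kV. Fat also reads less negative at higher voltage. In all six mismatched patients, the arterial scan has the higher setting, so its contrast is reduced and the errors will not cancel. As a rough estimate, each could gain a false late advantage of 10–20 HU against fat, and less against muscle. That would move the pooled mean by up to a few HU, enough to inflate a modest difference or hide a small arterial advantage. Repeat readings would agree well and reveal none of this.

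Voltage differences between the 22 matched patients are acceptable, because they change the size of each patient's difference without systematically favouring either phase.

For each patient, I will calculate late minus arterial contrast, keeping the same reference tissue in both scans and analysing fat and chest wall separately. I will report the mean with its 95% confidence interval. An interval wholly above zero favours the late phase, one wholly below favours the arterial, and one spanning zero leaves the choice open. An advantage that appears only after adding the six cannot be credited to timing.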